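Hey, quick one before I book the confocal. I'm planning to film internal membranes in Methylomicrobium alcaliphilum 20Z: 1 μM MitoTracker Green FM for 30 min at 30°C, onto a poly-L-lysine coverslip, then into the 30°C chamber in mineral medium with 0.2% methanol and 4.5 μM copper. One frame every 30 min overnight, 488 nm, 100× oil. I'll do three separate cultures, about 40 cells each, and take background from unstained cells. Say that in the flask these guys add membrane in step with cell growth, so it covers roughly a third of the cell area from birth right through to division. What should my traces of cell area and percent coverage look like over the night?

If membrane is added in step with growth, membrane area and cell area rise together and their ratio holds, and division just shares both between the daughters.

I did wonder whether the dye, laser or polylysine would stress the cells enough to change that. But it's one short staining and only about 25 to 30 frames, with half an hour of dark between them, which is a small dose at modest power. The cells also have their usual temperature, carbon and copper. Mild slowing would mainly stretch the time axis. To shift coverage, it would have to uncouple membrane synthesis from growth, and there's little reason to expect that here.

So each cell's area should climb smoothly to roughly twice its birth size, halve at division and climb again, probably giving you one or two teeth of a sawtooth overnight, out of phase between cells. Percent coverage should stay flat at about 33%, with some frame-to-frame scatter and no consistent step at division, in all three cultures.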